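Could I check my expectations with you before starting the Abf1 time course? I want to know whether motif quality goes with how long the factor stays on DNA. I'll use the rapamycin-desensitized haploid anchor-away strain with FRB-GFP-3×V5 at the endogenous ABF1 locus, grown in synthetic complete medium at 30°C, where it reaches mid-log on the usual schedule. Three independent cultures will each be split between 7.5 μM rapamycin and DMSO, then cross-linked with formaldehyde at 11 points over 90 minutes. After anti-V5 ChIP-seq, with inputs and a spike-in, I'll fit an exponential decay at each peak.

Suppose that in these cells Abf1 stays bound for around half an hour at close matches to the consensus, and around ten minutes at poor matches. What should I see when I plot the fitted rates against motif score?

Picture an Abf1 molecule on DNA when the rapamycin arrives. Its cell carries on growing, since TOR is insensitive to the drug, but free Abf1 starts leaving with ribosomal subunits. If our molecule lets go in the first few minutes, another can still replace it. Export taking roughly 5 to 15 minutes would add a shoulder and lower the fitted rates, especially the fast ones. To erase a threefold difference, though, export would have to be slow enough to dominate both curves. Any rebinding that favours good motifs would preserve the order.

Later, the cell feels the loss of an essential factor as nucleosomes encroach and transcription shifts. That could bend the tails, but by 30 minutes poor sites have ideally lost 95% of their signal and good sites only 63%, so the contrast is established well before the final samples.

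You should see fitted rates fall as motif score rises, from about 0.10 per minute at poor matches to about 0.033 at close ones, corresponding to half-lives of 7 and 21 minutes. Expect scatter from chromatin context and a somewhat compressed range. Sample densely early, allow a baseline in the fit, and use the GFP to time nuclear clearance.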